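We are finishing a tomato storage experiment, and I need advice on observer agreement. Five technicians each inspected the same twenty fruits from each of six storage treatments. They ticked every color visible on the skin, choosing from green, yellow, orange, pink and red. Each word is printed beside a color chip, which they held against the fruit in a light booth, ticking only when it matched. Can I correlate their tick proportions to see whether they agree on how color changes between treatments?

Yes, you can. That calculation becomes misleading when observers have private vocabularies, so that one person's orange is another's pink. They might then notice identical transitions while filling different columns, and you would need to compare each observer's distances between treatments. Your chips fix the meaning of every word at the moment of scoring, so the columns already correspond.

Make a table for each technician with six treatment rows and five color columns, entering the fraction of fruits ticked. Because you are asking about changes, center each column on its own mean. Correlate the thirty entries between technicians, then average the ten pairwise coefficients. For uncertainty, use a jackknife that drops one technician at a time, bearing in mind that five people give only a rough interval.

Also plot each color against treatment, with one line per technician. If somebody records a rise in pink where the rest record a rise in orange, count it as a real scoring discrepancy and review how that person matches fruit to the chips.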